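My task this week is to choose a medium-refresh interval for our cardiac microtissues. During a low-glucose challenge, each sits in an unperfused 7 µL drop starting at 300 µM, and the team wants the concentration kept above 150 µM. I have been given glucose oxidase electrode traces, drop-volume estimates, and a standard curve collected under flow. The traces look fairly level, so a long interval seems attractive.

The schedule depends on whether level current really means level glucose. These sensors respond to enzyme-generated hydrogen peroxide, which may pile up between refreshes. If I wait for the current to halve, the tissue could spend much of each cycle below our limit.

I will therefore run a full cycle with enzyme-free, hydrogel-coated electrodes alongside the sensors, including drops without tissue and calibrating at both ends. I can trust the standard curve if those electrodes stay nearly silent and the blank drops read properly, allowing for shrinkage.

If peroxide matters, I need the depletion constant k. I will measure the clearance constant kP from peroxide alone after stopping flow, record tissue drops for hours, and fit background-subtracted current I to I·V(t)/V0 = a·exp(−kP·t) + c·exp(−kt), where V is volume.

Then I will find when 300·exp(−kt)·V0/V(t) reaches 150. With little evaporation, that time is ln(2)/k. I want total k here, because both tissue and sensor drain glucose. Since this first-order estimate has little validation behind it, I will refresh earlier and assay drops collected at the chosen interval.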